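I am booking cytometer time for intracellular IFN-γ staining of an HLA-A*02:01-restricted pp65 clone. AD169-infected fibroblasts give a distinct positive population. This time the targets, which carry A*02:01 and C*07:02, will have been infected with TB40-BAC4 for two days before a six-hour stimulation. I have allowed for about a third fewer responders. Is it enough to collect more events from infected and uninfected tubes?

Extra events will not help if the positive population disappears, and it may. Flow cytometry depends on the same presentation as a secretion assay. AD169's plentiful pp65 probably gets displayed before evasion begins, whereas US11 alone may suppress the smaller supply from TB40-BAC4. The missing US2, US3 and US6 offer no assurance, and neither does priming with IFN-γ.

Add peptide-loaded and AD169-infected tubes from the same fibroblasts. Also test the TB40-BAC4 targets with a C*07:02-restricted IE-1 clone, since that allotype largely escapes US11. Set gates on the uninfected co-culture, then convert percentages to (infected − uninfected) / (peptide-loaded − uninfected).

A pp65 value around zero, with peptide and HLA-C responses intact, suggests poor epitope presentation. If only peptide stimulates either clone, stain the targets for IE-1.

Not every lab sees this loss. Highly active lines can degranulate against clinical-like strains, and engineered cells can respond in continuous co-culture. Book a short pilot with one stock, altering timing, dose and effectors in turn.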